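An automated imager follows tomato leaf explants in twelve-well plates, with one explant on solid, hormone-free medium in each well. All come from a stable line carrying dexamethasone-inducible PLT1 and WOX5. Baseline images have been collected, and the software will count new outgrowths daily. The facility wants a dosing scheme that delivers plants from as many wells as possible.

The natural choice is 10 µM dexamethasone throughout each well. However, plants equal structures initiated multiplied by the fraction maturing. Widespread induction raises the first term while globular arrest wipes out the second. It therefore pays to trade numbers for maturation.

Gel 10 µl drops of 1.6% alginate in 1% calcium chloride, equilibrate in culture medium, then load with 10 µM dexamethasone. Put one atop each leaf in inducer-free wells, and grow on the cotyledonary embryos without it. The maturing fraction remains unmeasured, so record rooted plants per well.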